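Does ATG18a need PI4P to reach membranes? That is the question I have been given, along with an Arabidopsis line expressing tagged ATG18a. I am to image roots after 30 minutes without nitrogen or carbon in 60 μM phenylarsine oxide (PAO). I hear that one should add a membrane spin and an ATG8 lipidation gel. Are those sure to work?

Yes, both work as measurements. Under these conditions ATG18a looks cytosolic, and the spin reveals a pellet pool that I would miss by eye. I will clear twice for 15 minutes at 1,600 × g, pellet for 20 minutes at 137,000 × g, and probe lysate and both fractions for ATG18a, membrane-bound PIP2;7 and soluble UGPase. Running the pellet on a 13% gel with 6 M urea resolves lipidated ATG8, the band missing from an atg5 null. PAO lowers that band along with ATG8 puncta.

Neither assay promises an answer about PI4P, however. PAO is thiol-reactive and could conceivably make ATG18a aggregate. I will therefore include fed roots with and without drug, and spin half of each lysate with 1% Triton X-100, verifying PIP2;7 release. Only a starvation-dependent, detergent-soluble pool earns the description "membrane-associated," with the membrane unnamed.

If spots dwindle while the pellet holds, I will write up both with the lipidation data and make no claim that targeting requires PI4P.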